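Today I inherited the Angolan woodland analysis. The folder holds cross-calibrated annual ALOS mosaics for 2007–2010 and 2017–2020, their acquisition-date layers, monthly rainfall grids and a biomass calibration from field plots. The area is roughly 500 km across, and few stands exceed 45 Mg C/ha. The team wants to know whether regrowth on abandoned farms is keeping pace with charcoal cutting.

The net change might be a few tenths of a percent annually. An offset of just 0.5 dB on one satellite path is 12% in power, or 1.2% annually over my decade. That could decide the sign of my answer.

My instinct is to regress on rainfall. But the provider has already adjusted these mosaics, which is probably one reason their stripes can bear little relation to wetness. A simple mean would keep the bad acquisitions too. I need to find them from the changes themselves.

First I'll aggregate linear power to one hectare and calculate 100 × (late − early)/(early × years elapsed) for all 16 year pairs. A bad acquisition should look odd against several partners.

I'll use a window 240 km across track and 90 km along, so it covers at least three or four paths and charcoal clearings barely move its statistics. Splitting each map by days between acquisitions gives me one segment per path combination.

Each segment needs three numbers. The first and third quartiles of change will catch gross anomalies such as floods. The share of wooded pixels (over 10 Mg C/ha) above the median change of all pairs will catch slight shifts. I'll flag a segment when any number lies outside its 10th–90th percentile range over all segments and pairs in the window.

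Then I'll repeat, stepping a third of the window's width or height, and mask an area from a pair if over half its windows flagged it.

At full resolution, each year's weight is its count of surviving pairs. I'll average backscatter and dates with those weights, convert both composites to biomass, and divide their difference by the local interval. For uncertainty, I'll model weighted standard error against backscatter at stable sites and propagate it with calibration error.

Before trusting this, I want faded path edges, quiet stable sites and intact clearings. I'll vary the window and percentiles, and perhaps drop widely striped years. Period-wide bias will remain invisible, and I may miss disturbances lasting a year or two.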